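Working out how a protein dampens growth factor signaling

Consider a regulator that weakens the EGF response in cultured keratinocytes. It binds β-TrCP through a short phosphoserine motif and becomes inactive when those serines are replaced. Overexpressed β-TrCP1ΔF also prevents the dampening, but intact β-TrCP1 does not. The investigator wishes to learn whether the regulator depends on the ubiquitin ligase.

Both manipulations deny access to one motif, so even with the inert control, they cannot identify which partner matters. Delete both β-TrCP paralogs, then reintroduce one. In each background, measure signaling with normal or mutant regulator, divided by signaling without either. Dependence is shown when deletion reduces normal activity to mutant levels and reintroduction rescues it. A lasting difference supports another role for the motif. Knockdown leaves residual receptor and cannot prove independence. Laboratories disagree over the single example underlying this advice, so verify it in your system.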